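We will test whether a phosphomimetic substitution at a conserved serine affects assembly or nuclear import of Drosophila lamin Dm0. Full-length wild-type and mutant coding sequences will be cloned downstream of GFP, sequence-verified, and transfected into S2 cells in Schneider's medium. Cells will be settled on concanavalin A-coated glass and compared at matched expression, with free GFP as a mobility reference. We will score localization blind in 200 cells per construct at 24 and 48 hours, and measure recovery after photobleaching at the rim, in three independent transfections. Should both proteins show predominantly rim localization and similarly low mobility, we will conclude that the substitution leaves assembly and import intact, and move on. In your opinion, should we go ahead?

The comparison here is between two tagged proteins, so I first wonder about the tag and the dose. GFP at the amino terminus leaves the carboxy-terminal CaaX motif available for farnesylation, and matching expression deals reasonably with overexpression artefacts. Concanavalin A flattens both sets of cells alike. The intact motif deserves more thought, though. Could a lamin that assembles badly still pass both of your tests? Farnesylation gives it an affinity for membranes that does not depend on polymerization, so it could be held at the envelope regardless. The same attachment could restrain its movement, and free GFP, which has no anchor, cannot show how slowly an anchored but unassembled lamin recovers. Rim signal also does not readily distinguish the two faces of the envelope, so it is weak proof of normal import. Both readouts could therefore look normal for one shared reason, and more transfections would only repeat that bias.

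I cannot say that this mutant is being masked, but the risk is enough to withhold your conclusion. I would also make wild type and mutant with the CaaX cysteine changed to serine, and compare their localization and recovery in like compartments. Judge the unanchored mutant against unanchored wild type, since losing the anchor itself weakens rim targeting. Extra cytoplasmic signal or mobility would then expose a defect that the anchor had concealed.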